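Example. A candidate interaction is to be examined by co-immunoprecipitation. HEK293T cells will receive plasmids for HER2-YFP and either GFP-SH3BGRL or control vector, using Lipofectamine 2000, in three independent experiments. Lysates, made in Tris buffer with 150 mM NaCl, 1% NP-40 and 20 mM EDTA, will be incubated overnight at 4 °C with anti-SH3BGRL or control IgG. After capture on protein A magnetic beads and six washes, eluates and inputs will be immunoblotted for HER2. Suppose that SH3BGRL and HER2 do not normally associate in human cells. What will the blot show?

A HER2 band in the eluate requires something to hold HER2-YFP on the beads through six washes. The tags are the first candidate, since GFP and YFP can dimerise and both fusions are overexpressed. Their dissociation constant, however, is roughly 100 µM, whereas the fusions in lysate are probably around 1 µM or less. Only about a percent or less would be paired, and such weak complexes dissociate quickly during washing. Crowding on the beads could help a little, but substantial retention would need much tighter binding.

The remaining materials offer little alternative. Lipofectamine is largely removed with the medium, and residual lipid is dispersed by detergent. NP-40 at 1% solubilises HER2 and separates it from membrane neighbours, while 150 mM NaCl limits electrostatic sticking. EDTA removes divalent cations, inhibiting kinases and metalloproteases without linking the proteins. Protein A binds the antibody and has no particular affinity for HER2. Overnight incubation could allow some receptor to aggregate or adsorb to beads, but this would also appear with control IgG. Eluted antibody chains, at about 50 and 25 kDa, run far below the receptor.

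The blot should therefore show strong HER2-YFP bands, at roughly 210 kDa, in the inputs from both transfections. The anti-SH3BGRL eluate from GFP-SH3BGRL cells should show no HER2, or only a trace comparable to the IgG and vector controls. Reprobing for SH3BGRL would confirm that the bait was captured, making this an informative negative.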